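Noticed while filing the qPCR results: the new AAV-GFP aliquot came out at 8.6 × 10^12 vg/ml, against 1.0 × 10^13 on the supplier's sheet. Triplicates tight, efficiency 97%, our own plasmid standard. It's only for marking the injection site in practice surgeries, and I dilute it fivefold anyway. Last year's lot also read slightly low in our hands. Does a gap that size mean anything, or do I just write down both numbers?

Just write down both numbers. Yours is only 14% lower, and AAV qPCR titres commonly differ twofold between labs because of differences in standards, primers and sample preparation. Your triplicates and efficiency are good, and last year's lot reading low too fits a small, consistent offset between your assay and the supplier's.

After a fivefold dilution you'll have about 1.7 × 10^12 vg/ml instead of 2.0 × 10^12, which is plenty for marking an injection site, so keep your usual dilution. Note the lot number and which titre you used for the calculation. If you ever need to match doses between lots, use your own values, ideally from the same plate.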